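Can a dummy treatment be too effective? Neuroscientists tag pain-responsive neurons in mice by giving a labelling drug after a formalin injection. Saline is the control, but handling and needle puncture activate the same brain region, narrowing the contrast. Waiting about five hours lets that response fade while formalin's persists. An active control can sometimes be quieted by changing the conditions.

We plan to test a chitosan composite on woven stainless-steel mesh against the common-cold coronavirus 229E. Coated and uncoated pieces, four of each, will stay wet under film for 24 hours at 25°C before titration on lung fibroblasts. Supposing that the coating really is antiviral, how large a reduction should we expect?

The only yardstick here is an exposure that could have effects of its own. Whatever such a control achieves gets deducted from the treatment's score. The mesh corresponds to the needle and the coating to formalin, so the reduction could be small, or even negative if the coating covers a more potent surface. A useful material might be discarded.

For the related coronavirus OC43, bare stainless-steel filter can remove four to five logs in a wet day. That is grounds only for suspicion here, since susceptibility differs between viruses and this is a different steel product. Settle it with at least three sterile plastic dishes, inoculated, covered, incubated and recovered alongside the mesh, plus bare pieces recovered immediately. Plastic shows natural decay, and any further loss on bare mesh implicates the substrate.

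If that loss is large, change the exposure. Unlike the neuroscientists, try a shorter one, because brief drying can leave steel inactive against OC43. Dry 75 µL on 2.5 cm squares and on plastic for about three hours in a safety cabinet, and credit the coating only after confirming that bare mesh stays near plastic.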